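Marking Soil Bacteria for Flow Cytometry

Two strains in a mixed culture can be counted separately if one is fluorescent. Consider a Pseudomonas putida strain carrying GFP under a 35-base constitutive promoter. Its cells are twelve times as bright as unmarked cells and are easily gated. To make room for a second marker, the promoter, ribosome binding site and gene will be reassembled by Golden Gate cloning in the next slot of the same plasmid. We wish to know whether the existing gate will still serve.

Identical parts do not guarantee identical brightness. RNA polymerase contacts DNA upstream of the -35 box, where the new slot leaves a different four-base scar. In E. coli, this can shift expression more than tenfold. Other hosts are unvalidated, so measure the rebuilt strain before gating. If it is too dim, restore the original junction. Alternatively, insert 36 random bases between scar and promoter in the worst junction you need, screen about two 96-well plates, and retest clones matching the original brightness. Spacers merely designed to be neutral are unreliable.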